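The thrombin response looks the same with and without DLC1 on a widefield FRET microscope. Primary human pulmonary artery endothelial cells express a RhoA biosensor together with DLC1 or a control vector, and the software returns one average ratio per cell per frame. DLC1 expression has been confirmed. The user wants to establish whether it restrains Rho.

Most people first add more cells, but whole-cell averaging probably dilutes inhibition confined to the basal membrane. This is not directly established for FRET, so check that surface by total internal reflection fluorescence imaging of dT-2xrGBD, which relocates to endogenous Rho-GTP. Film cells every 10 seconds through thrombin addition, and divide each footprint's background-subtracted intensity by its prestimulus mean. Compare DLC1 with both GFP and a catalytically dead mutant at about 2 minutes. Provided the cells remain attached, recruitment in the controls alone indicates inhibition.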